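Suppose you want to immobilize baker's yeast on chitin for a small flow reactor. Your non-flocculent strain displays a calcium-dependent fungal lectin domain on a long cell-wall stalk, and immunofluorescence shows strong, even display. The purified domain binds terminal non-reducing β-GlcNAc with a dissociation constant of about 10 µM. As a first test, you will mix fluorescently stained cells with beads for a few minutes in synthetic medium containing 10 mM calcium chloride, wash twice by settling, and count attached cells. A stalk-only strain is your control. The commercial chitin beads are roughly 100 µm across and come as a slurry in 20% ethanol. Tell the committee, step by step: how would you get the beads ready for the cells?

The beads arrive in 20% ethanol, which could stress the cells, but a few washes will remove it. Calcium is supplied generously, the long stalk should clear the cell wall, and a non-flocculent strain should produce few misleading clumps. Beads this large also settle much faster than yeast, so the separation is reasonable.

What will an attached cell actually reflect? The lectin recognizes non-reducing GlcNAc ends, so the count depends on chain ends reachable at the bead surface. Chitin contains abundant GlcNAc, but nearly all of it lies within long chains, and yeast cannot reach ends inside small pores. At 10 µM affinity, individual bonds will probably be brief, and surviving two washes will take many together. Merely washed beads could therefore look negative despite a working lectin, and the stalk-only control would not explain why.

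That makes creating surface ends worthwhile. Strong acid would cut chains, but it can also remove the acetyl groups needed for recognition. Brief endochitinase treatment should expose new non-reducing ends while preserving those groups. It will also release soluble sugars that compete for the lectin, and leftover enzyme could occupy the surface, so the cleanup matters.

I would first wash the beads three times in ten volumes of water, then equilibrate them in acetate buffer near pH 5.5. Next, I would tumble them with dilute endochitinase for about fifteen minutes at room temperature, treating that as a starting condition. I would then rinse, heat them at 95°C for ten minutes to inactivate the enzyme, and wash five times. Finally, I would equilibrate them in your medium with 10 mM calcium chloride, keeping them wet throughout. Check under the microscope that they remain intact, and run both strains against washed, undigested beads alongside. I am fairly confident that scarce ends are the main risk, though less sure that this first digestion will be the right strength.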